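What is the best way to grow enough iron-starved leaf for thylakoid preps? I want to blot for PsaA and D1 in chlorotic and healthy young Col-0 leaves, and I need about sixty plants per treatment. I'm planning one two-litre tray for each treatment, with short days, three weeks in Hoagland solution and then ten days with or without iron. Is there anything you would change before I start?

Spread each set of sixty plants over at least three of those trays, so that every plant has 100 ml or more. The range to aim for is 100–400 ml. With a single tray you are offering about a third of the minimum, and plants packed like that keep more chlorophyll when iron is withdrawn. You would be making your "chlorotic" thylakoids from greener leaves than you intended.

When you switch solutions, leave out the iron and nothing else. Manganese and zinc building up in the plant account for some of the colour loss, so a mix diluted in both gives milder symptoms. A shortage of sulphate does too. I wouldn't substitute extra metals for extra trays, as nobody has established that crowding acts through those metals.

Stock the control trays equally and change all the solutions together. On day ten, harvest the youngest leaves and make a separate prep from each tray. Four trays of fifteen plants per treatment will give you your sixty plants and four replicates for the blots.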